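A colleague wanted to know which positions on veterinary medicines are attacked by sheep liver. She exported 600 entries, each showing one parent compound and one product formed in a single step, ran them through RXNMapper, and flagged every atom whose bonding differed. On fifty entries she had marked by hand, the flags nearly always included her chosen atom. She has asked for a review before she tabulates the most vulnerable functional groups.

That table would probably count untouched groups as metabolic sites, because her check overlooks extra flags. With co-reactants missing, RXNMapper can map an existing carbonyl oxygen onto a new hydroxyl, inventing bond changes. She should realign by maximum common substructure (MCS), then score exact, partial and neighbour-only matches separately, inspecting partial matches for old atoms placed in new groups. She can expect roughly a third as many partly correct labels with MCS, and LocalMapper should be about as accurate as MCS. The evidence is narrow, so her fifty entries should confirm this.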